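Native gels and activity assays are meant to show that a protein is in good order before electron microscopy. A filament-forming enzyme with an altered interface can pass both, yet appear mostly as dimers on the grid. Dimers suffice for activity, and the weakened contacts possibly give way during dilution or freezing.

Precursor feeding is meant to locate a block in a fly larva's production of moulting hormone. Cholesterol can carry a broadly weakened pathway through one moult, probably on leftover enzyme activity, and so wrongly implicate cholesterol supply. In both cases, an easy test is accepted in place of a harder one.

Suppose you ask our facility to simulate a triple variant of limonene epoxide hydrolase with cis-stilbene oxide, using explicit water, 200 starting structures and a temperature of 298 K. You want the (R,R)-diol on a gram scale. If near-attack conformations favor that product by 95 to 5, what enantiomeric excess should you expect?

Bringing water near a carbon is the easy test, comparable to surviving a gel or moulting once. The harder one is forming a bond beside a phenyl ring, which must avoid the pocket walls and align to stabilize the reaction. Those demands probably appear only in the transition state. Here, though, the mistake isn't always optimistic. Your ratio implies 90% excess, a gap of about 7 kJ/mol, while errors run to about 10 in either direction. You could make mainly the wrong diol.

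With aryl groups on the reacting carbons, counts establish neither the excess nor its sign, so request both transition states in a 300–350-atom DFT cluster. Send us the parent and known variants of both preferences for calibration. We subtract the wanted transition state's energy from the unwanted one's to obtain ΔΔE, and estimate the excess as tanh(ΔΔE/2RT). Validation is limited, so allow for errors of 3–5 kJ/mol, occasionally more, and choose a variant with a large positive gap.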